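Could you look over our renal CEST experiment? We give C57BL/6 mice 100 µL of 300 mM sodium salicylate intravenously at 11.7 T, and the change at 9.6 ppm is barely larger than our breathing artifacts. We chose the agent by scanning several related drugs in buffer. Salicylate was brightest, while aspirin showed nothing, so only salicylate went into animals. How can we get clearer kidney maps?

Your buffer screen contained no esterases. In mice, these turn silent aspirin into salicylate within minutes, so delivery can apparently outweigh the need for activation.

Bring aspirin back as freshly dissolved aspirin DL-lysine at your present volume and molarity, first confirming that roughly 240 mg/kg of aspirin is tolerated. Scan both agents for 60–70 minutes and compare baseline-subtracted contrast at the 30–40 minute peak. Expect aspirin to rise faster and reach around three times the kidney contrast. That estimate has little evidence behind it, so keep your salicylate group to check it.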